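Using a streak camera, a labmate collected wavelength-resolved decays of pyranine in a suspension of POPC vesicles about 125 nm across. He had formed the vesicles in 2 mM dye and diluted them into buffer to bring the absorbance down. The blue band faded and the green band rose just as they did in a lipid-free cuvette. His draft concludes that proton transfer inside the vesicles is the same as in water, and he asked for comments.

The measurement mostly describes dye outside the vesicles. Dilution lowers both populations together, so the external majority still dominates, whichever detector is used. Once isolated, the enclosed dye is likely to show a rate near 5 ns⁻¹, against about 9 ns⁻¹ in water. A large aqueous interior does not guarantee bulk behavior, because the dye may associate with the lipid lining it.

He should pass the stock through a size-exclusion column and record the vesicle fraction immediately, alongside the unfiltered suspension and free dye at matching buffer and pH. With excitation near 400 nm, he should integrate each streak image over 440–470 nm and fit the early portion by reconvolution with the camera response. A floating time constant starting at 200 ps is suitable. If the purified sample still looks like water, he must exclude leakage and poor separation before keeping his conclusion.

The size of the slowdown is not well established across conditions, and association remains unproven, so polarized measurements and a salt series would help. Neither outcome would describe interfacial proton transfer, which calls for a membrane-tethered probe.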